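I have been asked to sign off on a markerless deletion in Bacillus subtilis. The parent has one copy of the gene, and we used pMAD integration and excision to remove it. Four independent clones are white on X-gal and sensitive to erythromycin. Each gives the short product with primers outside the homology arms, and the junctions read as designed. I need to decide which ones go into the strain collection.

What have I actually established? The junction describes the native locus, and color and sensitivity describe the vector markers. A clone can pick up a copy of the target elsewhere during construction, even from a single-copy parent, and still pass those tests. If expressed, that copy could hide the phenotype.

I therefore need a PCR with both primers wholly inside the deleted sequence, clear of the arms, retained coding ends and anything shared with paralogs. I will test colony-purified candidates alongside parental DNA and a no-template control. I will also amplify an unrelated locus from each preparation, since bad DNA gives a blank lane too, and confirm plasmid loss by backbone PCR.

A clone passes if the internal and backbone products are absent and the controls behave. An internal band could mean a displaced copy, a mixed culture or contamination, so I will restreak, retest fresh DNA and discard persistent positives.

The evidence for displaced copies is thin and gives no frequency, but checking my four is cheap. Their stocks stay provisional until then.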